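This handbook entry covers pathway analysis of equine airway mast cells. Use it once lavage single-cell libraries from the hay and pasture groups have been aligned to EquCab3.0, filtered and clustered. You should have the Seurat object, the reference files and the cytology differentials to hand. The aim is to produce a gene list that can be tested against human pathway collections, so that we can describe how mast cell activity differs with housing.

1. Record the annotation provider and release. Tryptase appears to be labelled RET in EquCab3.0, reportedly in NCBI release 103, but other versions may be correct. Enrichment tools accept any valid symbol, so they would credit a granule protease's counts to kinase signalling without warning.

2. Define mast cells using MS4A2, FCER1A, LTC4S, HPGDS and GATA2. This gives you an identity that does not depend on the gene in question.

3. Sort the cluster's markers by fold change and inspect unexpected names, RET first. Looking up TPSAB1, TPSB2 or unnamed loci cannot reveal a gene filed under another name, and product descriptions may also be wrong.

4. Extract or translate each suspect's protein from the reference used for counting, and align it with human tryptases. This step matters most, because it tests identity without relying on the label. Require high homology and the catalytic triad of histidine, aspartate and serine. As a quick screen, tryptase has about 275 residues and authentic RET about 1,100.

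5. Run `FeaturePlot(obj, features = "RET")` and `VlnPlot(obj, features = "RET")`. A tryptase signal should occupy the same cells as MS4A2 and FCER1A.

6. If both checks pass, amend the gene mapping before orthologue conversion, since the error is harder to see afterwards. The evidence is indirect and does not resolve TPSAB1 from TPSB2, so document whichever symbol you use as a stand-in. Write "tryptase (annotated as RET)" on figures.

7. Apply the amended mapping to both the tested list and the background, then run the enrichment. The two must use the same names for the test to be valid.

8. Compare mast cell proportions with matched cytology before commenting on abundance. Sequencing tends to under-recover mast cells and granulocytes from lavage, and looser filters are unlikely to bring them back.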